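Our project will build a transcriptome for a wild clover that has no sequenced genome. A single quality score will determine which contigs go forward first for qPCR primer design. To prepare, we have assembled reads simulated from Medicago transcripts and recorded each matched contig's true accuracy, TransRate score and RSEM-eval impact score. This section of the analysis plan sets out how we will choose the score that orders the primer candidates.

We will compare the scorers twice before choosing, calculating Spearman correlations with accuracy on all matched contigs and again without those bottom-scored by either tool. Bottom scores will mean TransRate's minimum or an impact score of zero or less, checked against assigned reads.

A correct contig nested inside another can lose its reads and sink to the bottom. Enough such contigs can decide a single pooled comparison, and hence our primer list. Both analyses will appear together. If their rankings conflict, we will state that the choice depends on bottom-scored contigs and claim no overall winner.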